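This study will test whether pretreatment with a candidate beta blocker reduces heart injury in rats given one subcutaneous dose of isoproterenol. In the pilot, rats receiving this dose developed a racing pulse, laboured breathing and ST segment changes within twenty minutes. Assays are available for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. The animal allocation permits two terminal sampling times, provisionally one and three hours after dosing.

**Choice of times.** Early bleeds can mislead when a single dose causes illness only days later. Markers may then rise while animals seem healthy and subside before they sicken, which calls for sampling at about 24 and 48 hours, with 6–8 hours added where possible. Our rats show cardiac signs within twenty minutes, so there is no such silent interval to search. We will keep the one- and three-hour samples.

**Procedure and analysis.**

1. Randomize rats at each time to vehicle alone, blocker alone, isoproterenol alone or both drugs.
2. Bleed all groups under the same anaesthetic and from the same vein. Avoid cardiac puncture, which can itself release the markers.
3. Apply the approved humane endpoints, recording the actual sampling time for any rat euthanized early.
4. Assay coded samples with groups balanced across plates, and record any haemolysis.
5. Use three-hour troponin as the primary outcome. Compare log concentrations between the combined treatment and isoproterenol alone, reporting the ratio of geometric means with its 95% confidence interval.
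6. Use the time-matched vehicle groups to confirm that isoproterenol caused injury and to assess the blocker alone.
7. Examine the other two markers for agreement, treating them as supporting evidence because they also come from skeletal muscle.
8. Preserve heart tissue in formalin for routine sections and in glutaraldehyde for electron microscopy. Normal routine sections will not overrule raised troponin.

**Limits.** Reports of how long troponin stays elevated vary among laboratories, so the analyst must check that our isoproterenol-only group shows a clear rise before interpreting any reduction. Conclusions will apply to the first three hours.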